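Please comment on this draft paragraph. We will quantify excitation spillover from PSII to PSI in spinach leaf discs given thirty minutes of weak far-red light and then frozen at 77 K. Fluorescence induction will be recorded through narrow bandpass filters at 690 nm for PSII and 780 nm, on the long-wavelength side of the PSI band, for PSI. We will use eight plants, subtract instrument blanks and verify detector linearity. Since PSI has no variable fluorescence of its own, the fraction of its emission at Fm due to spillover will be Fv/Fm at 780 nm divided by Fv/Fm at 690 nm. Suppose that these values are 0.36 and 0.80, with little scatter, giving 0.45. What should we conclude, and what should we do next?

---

Your ratio measures the fraction of 780 nm light at Fm that varies as PSII does. To call that spillover, excitation must have started in PSII, moved to PSI and been emitted there. A photon emitted directly by PSII at 780 nm would follow the same induction curve without any transfer.

Instrument background and detector nonlinearity could distort the ratio, but you check both. Variable fluorescence from PSI itself is excluded by your premise, which is a reasonable approximation here. Reabsorption strongly reduces the 690 nm signal, although a constant attenuation cancels in Fv/Fm.

Direct PSII emission does not cancel. From general chlorophyll spectroscopy, PSII has a vibrational tail extending through the far red. PSI dominates near 735 nm at 77 K, but by 780 nm its emission has also fallen steeply, so moving further out does not guarantee a purer signal. A narrow filter cannot separate two emitters at the same wavelength, and all eight plants would share the bias, leaving little scatter.

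To see whether it matters, set the 780 nm signal at Fm to 100 units. Your values assign 45 to excitation originating in PSII and 55 to PSI's own absorption. If, purely for illustration, 20 units were direct PSII emission, spillover would be 25 out of 80, or 0.31. With 35 direct units it would be 10 out of 65, or 0.15. Both cases give exactly your readings. I am confident of this ambiguity, though unsure how large the tail is in your discs.

The paragraph should therefore present 0.45 as an upper bound on the spillover fraction. Next, record emission spectra at Fo and Fm on the same frozen discs, from about 670 to 800 nm. Fit their difference with PSII and PSI reference shapes, allowing for leaf reabsorption. True spillover will appear as a variable PSI band near 735 nm above the PSII tail, and the fraction should be recalculated using only the PSI components of Fv and Fm.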